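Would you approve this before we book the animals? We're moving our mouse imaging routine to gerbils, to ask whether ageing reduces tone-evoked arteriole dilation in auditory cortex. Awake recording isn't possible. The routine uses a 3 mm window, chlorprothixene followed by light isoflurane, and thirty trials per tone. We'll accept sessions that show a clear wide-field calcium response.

Sessions will be accepted on an upstream signal, while the result comes from a downstream one. Medication can break the link between the two without making the preparation look unwell. If it flattens dilation in your young gerbils, the old ones will look no worse, and you'll miss any decline.

In mice, chlorprothixene can leave wide-field calcium responses nearly normal while all but abolishing dilation, and adding isoflurane may not remove that effect. The findings aren't consistent across labs, and I can only suspect it in gerbils, so pilot first. Drop the chlorprothixene and try isoflurane alone. The mouse guide is about 1%, which gives delayed but undiminished dilation, with blunting reported beyond 1.5%; gerbils need their own check of anaesthetic depth. Book the full cohort once young animals, with settled baselines, dilate clearly beyond their fluctuations in silence.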